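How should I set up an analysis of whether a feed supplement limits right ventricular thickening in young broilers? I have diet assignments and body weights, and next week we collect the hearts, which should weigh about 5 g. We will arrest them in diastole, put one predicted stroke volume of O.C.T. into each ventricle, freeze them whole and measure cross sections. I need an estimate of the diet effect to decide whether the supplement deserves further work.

Change the fill before you think about statistics. A full stroke volume can split the right wall during freezing, most likely because the O.C.T. expands when the muscle can no longer stretch. Torn hearts must be excluded, and if thinner walls tear more readily, those exclusions could bias your diet effect.

Use half as much. The volume per ventricle is 0.0875 × M^1.05 mL, with M being heart mass in grams, so a 5 g heart gets about 0.47 mL. That fraction is not a proven optimum, particularly for hearts this large. Try it on spares, inspect the cuts for tears and escaped medium, and reduce it if necessary. Both diets must get the same fraction.

Cut perpendicular to the long axis every 500 micrometres. Average ten free wall readings in each of the two most apical consecutive sections showing the muscular right atrioventricular valve, then divide by 2 × √(A/π), where A is total section area. Estimate the diet difference in that index with a confidence interval, accounting for pens, and report exclusions by diet.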